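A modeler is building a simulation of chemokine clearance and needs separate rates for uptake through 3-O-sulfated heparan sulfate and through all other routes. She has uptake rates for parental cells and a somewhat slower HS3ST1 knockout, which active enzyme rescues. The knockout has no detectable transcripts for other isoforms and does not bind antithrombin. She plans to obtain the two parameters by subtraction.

Assuming independent, additive routes, parental uptake is A + B + C, where A uses HS3ST1 products, B uses other 3-O-sulfated sites, and C uses neither. Knockout uptake is B + C, so subtraction yields only A. Setting B to zero is unjustified, because qPCR and antithrombin can both miss surviving sites, potentially the majority. She should therefore treat A as a lower bound on 3-O-sulfate-dependent uptake and vary B from zero to the whole knockout rate. Survival is poorly characterized, but isotope-standardized LC-MS/MS that includes tetrasaccharides can show which candidate sites her cells retain.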